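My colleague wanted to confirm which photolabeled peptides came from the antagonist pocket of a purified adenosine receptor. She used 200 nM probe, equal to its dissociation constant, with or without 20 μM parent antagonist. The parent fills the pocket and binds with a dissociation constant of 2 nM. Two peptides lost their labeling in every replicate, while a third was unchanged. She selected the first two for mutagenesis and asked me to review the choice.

Her choice is sound. Real sites can resist a 100-fold excess when a weak parent competes against a tighter probe, or when both fit together. Unprotected sites then need probe titration and independent evidence. Here, however, the parent fills the pocket and binds a hundred times more tightly than the probe. The fraction of labeling remaining should be (1 + P/Kp)/(1 + P/Kp + L/KL), where each ratio is free concentration over dissociation constant, for probe and parent respectively. That gives roughly 2/10,000. She should set the unchanged peptide aside and make her mutants.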